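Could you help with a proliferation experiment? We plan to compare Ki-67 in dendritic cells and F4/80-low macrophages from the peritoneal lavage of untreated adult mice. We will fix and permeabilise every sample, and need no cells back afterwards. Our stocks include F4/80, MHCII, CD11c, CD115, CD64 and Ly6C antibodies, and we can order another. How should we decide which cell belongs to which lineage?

People usually worry that fixation rules out later culture, but you need no cells back. I would think harder about the temptation to let one familiar label, here CD115, decide identity.

A label earns its reputation among the cells that someone happened to examine. Elsewhere, other cells may carry it, and their behaviour gets attributed to the intended type. Fly geneticists meet this when supposedly salivary-gland-specific drivers switch on a death gene and every larva dies. The glands look essential, but the drivers are probably active in vital tissues too.

If you called every CD115+ cell a macrophage, some dendritic cells would contribute their Ki-67 to the macrophage figure. That could blur a real difference in proliferation.

In the resting peritoneum, F4/80-low MHCII+ cells bearing both CD115 and CD11c are a mixture of monocyte-derived macrophages and apparent conventional dendritic cells. Your CD64 won't separate them, and CD206 does so only partly, so order anti-RELMα. Stain the surface cold, then add it after permeabilisation, setting its threshold with a fluorescence-minus-one control. Call CD115-only cells macrophages and CD11c-only cells dendritic cells. Among the double positives, assign RELMα+ cells to macrophages and RELMα− cells to dendritic cells, treating any Ly6C+ ones as probably monocyte-derived. Then read Ki-67 in each completed group.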